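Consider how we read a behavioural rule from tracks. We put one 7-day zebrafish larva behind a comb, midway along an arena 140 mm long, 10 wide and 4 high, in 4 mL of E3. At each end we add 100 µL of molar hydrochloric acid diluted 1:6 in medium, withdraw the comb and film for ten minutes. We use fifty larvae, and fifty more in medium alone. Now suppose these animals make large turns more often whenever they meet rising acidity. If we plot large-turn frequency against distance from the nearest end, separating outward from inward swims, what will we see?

Let's follow the acid first. Each end receives about 17 µmol, which nearly unbuffered E3 cannot neutralise and which will not evaporate appreciably. Fully mixed, it would give about pH 2, so could we lose the gradient? Diffusion carries it only a few millimetres in ten minutes. Pipetting and its slightly greater density spread it further, roughly two or three centimetres, but the centre is seven centimetres away. With gentle handling, we keep two acidic ends and a largely unchanged middle.

Next, the larva has to reach that acid, which it can easily do at a few millimetres per second. Swimming outward, it meets rising acidity, and swimming inward, falling acidity. Finally, we convert tracks into turns. End walls also provoke turning, but our medium-only larvae measure that, and the acid front should extend well beyond the wall. We assign direction from the heading before each turn and divide by the swims in each bin, since avoidance leaves the ends sparsely sampled.

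So we should see outward large-turn frequency rise above control as larvae enter the acid, probably within a few centimetres of the ends. Inward frequency should stay near its control, and the curves should converge in the middle.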